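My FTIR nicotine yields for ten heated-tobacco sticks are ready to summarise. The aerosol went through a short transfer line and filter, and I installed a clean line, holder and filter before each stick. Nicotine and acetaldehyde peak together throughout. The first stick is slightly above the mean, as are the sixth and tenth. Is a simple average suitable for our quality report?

Online nicotine readings reflect whatever survives the journey to the gas cell. When successive sticks share that route, growing deposits can absorb nicotine, weakening and delaying later peaks, and you would then keep only the earliest sticks. You replaced the path every time, so nothing accumulated there between sticks, and your matching peak times agree with that.

Yes, average all ten. Give the standard deviation, sample size and puffing conditions alongside the mean. The slightly high first value is ordinary scatter and deserves the same weight as the others.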